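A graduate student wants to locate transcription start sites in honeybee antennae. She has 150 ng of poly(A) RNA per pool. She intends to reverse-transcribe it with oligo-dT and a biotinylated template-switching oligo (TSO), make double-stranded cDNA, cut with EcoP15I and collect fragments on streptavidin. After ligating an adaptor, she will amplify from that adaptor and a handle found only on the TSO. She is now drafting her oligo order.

Reads in such a library come from molecules that bind the beads, amplify and have the right length, whether or not they began as transcript ends.

**1. Why is biotin on the TSO alone insufficient?**

Plain oligo-dT can give rise to byproducts bearing its own sequence. Possibly reverse transcriptase copies the primer to its exposed 5′ end and then switches onto the TSO. The product would acquire both biotin and the handle, just as a true start-site tag does.

**2. What should she order?**

She should request 5′ biotin-TEG on both the oligo-dT primer and the TSO, and retain it on both primers when making double-stranded cDNA. This suppresses the byproducts, perhaps through bulk. Support is only qualitative, so she should try both primer versions on one RNA pool and count unfiltered reads containing primer sequence in either orientation.

**3. Won't captured 3′ ends spoil her map?**

They should not, because exponential amplification requires the TSO handle. That protection would disappear if the oligos shared a handle or if beads alone selected the 5′ ends.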